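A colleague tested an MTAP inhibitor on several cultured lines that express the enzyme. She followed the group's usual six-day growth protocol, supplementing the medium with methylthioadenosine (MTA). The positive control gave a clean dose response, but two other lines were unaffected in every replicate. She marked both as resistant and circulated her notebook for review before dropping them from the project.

Keep both lines for now. The positive control validates six days only for itself. Other cells may compensate initially, perhaps by raising MTAP, yet reach a nanomolar IC50 by day 12.

Repeat the titration for at least 12 days with 0, 10 and 20 µM MTA, renewing medium and compounds every 48 hours and replating to sustain growth. Every four days, compare viable counts with matching MTA-only controls, allowing for discarded cells. Continue if the IC50 is still dropping. Remove a line only if its curve remains flat throughout.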